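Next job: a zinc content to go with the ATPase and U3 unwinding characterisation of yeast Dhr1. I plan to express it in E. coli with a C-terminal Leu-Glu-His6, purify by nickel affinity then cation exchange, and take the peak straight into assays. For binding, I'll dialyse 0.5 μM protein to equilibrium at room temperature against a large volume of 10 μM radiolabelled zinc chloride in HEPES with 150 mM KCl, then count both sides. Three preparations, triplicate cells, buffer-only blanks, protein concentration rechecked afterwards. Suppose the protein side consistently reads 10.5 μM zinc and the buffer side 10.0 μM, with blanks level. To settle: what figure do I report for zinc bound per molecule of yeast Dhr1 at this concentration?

We have 0.5 μM excess zinc over 0.5 μM protein, which is one zinc per molecule. The large reservoir cannot run out, and 150 mM KCl makes Donnan partitioning far smaller than this 5% excess. With consistent counts and level blanks, we can accept that binding is real.

But what is binding it? Every molecule carries His6, which chelates zinc as well as nickel. Its dissociation constant is roughly micromolar, against 10 μM free zinc. Taking 1 μM gives about 90% occupancy, and even 10 μM gives 50%. So we expect roughly 0.25 to 0.5 μM bound zinc from the tag alone, against 0.5 μM observed. Buffer blanks lack the tag, and all three preparations share it. Normal ATPase and unwinding activity would not settle this either.

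Conversely, a buried structural zinc could take days or longer to exchange, escaping detection during dialysis.

We can report about one exchangeable zinc per tagged construct, most likely bound largely by the tag, but no figure for yeast Dhr1 itself. We should repeat with a cleavable tag removed, expecting the excess to shrink towards zero, and measure intrinsic zinc content by ICP-MS on that untagged protein.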